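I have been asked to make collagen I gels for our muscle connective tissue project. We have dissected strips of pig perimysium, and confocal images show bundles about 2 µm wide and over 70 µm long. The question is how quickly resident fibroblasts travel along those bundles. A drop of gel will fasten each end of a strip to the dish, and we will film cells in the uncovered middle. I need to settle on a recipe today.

I will use plain neutralized collagen, set at 37 °C. If the gel itself had to imitate perimysium, its fine mesh would be inadequate, and I would add 8 kDa polyethylene glycol at 100% fractional volume occupancy, which builds bundles better than cold gelation does. But the cells we are filming crawl on the tissue's own fibers, and my gel only holds the ends down. Its fiber size does not enter the measurement. I just need to check that the strips stay still once the medium goes in.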